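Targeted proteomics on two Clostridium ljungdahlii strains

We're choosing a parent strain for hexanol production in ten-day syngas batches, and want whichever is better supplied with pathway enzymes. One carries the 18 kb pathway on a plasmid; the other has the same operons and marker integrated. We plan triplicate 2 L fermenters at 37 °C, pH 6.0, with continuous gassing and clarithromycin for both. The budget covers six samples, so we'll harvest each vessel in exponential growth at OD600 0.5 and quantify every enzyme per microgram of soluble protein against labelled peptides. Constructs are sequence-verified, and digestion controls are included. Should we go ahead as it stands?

The measurement itself looks capable of separating these strains. Labelled peptides and digestion controls make the same enzyme comparable between them, and three vessels each should resolve a difference large enough to choose on. Normalising to soluble protein leaves out aggregated enzyme, but that suits you, since aggregates contribute little to making hexanol. Giving both strains the same marker and clarithromycin also removes the most obvious difference in treatment.

What deserves more thought is whether a culture at OD600 0.5 represents a ten-day batch. At that point the cells are only a few generations from a selected inoculum, and the plasmid strain will probably lead on gene dosage. Afterwards, a plasmid carrying 18 kb of costly pathway can fall in copy number, rearrange or be lost, and cells relieved of it have an advantage during the remaining growth and turnover. The integrated copy may start lower, but cannot be lost through segregation. Sequence verification only describes what went into the vessel.

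You might expect the antibiotic to prevent this. Clarithromycin tolerates acid better than erythromycin, and holding pH 6.0 helps preserve it, but macrolides are less active in mildly acidic medium, and I wouldn't assume selection stays tight for ten days at 37 °C. Even perfect selection retains only the marker, so it would allow pathway deletions. Meanwhile, much of the alcohol formation in this organism tends to come as growth slows. Your samples could therefore rank the strains accurately at a time before most of the product is made. A later reversal is only a risk, but it is plausible, affects the very choice you are making, and would be invisible in this design.

I would keep the six fermenters and move all six harvests to about day eight, running them exactly as you would production batches. I can't say which strain will win, but I'm quite confident that the later comparison is the better use of your budget.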